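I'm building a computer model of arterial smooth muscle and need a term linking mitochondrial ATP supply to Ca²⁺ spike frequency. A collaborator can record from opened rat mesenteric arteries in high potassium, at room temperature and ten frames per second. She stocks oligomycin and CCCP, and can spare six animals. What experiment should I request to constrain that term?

Be careful whenever a parameter for one process is to be fitted to a drug response. Stopping one part of a coupled system shifts others, and the fit absorbs those shifts without complaint. Fucoidan shows the pattern: it blocks a macrophage receptor for coated nanoparticles, yet can stimulate uptake of bare ones by an unknown route, so the net change may understate the receptor's role.

Your bias would run the opposite way. With the synthase stopped by oligomycin, electrons accumulate upstream and can generate reactive oxygen species (ROS), which inhibit spiking. Your model would encode that as an overly steep dependence on ATP.

Agreement with CCCP won't protect you, because oligomycin can produce the same suppression through ROS while CCCP works by other means. Published experience is mixed, so ask her to test this in her arteries. Request recordings before and after vehicle, twenty minutes of 1 µM oligomycin, and 1 µM CCCP, all with and without the mitochondrial antioxidant MitoTEMPO at 10 µM. Ask for total ROS as well as superoxide. Fit an ATP term only if inhibition remains with the ROS rise prevented, and measured ATP actually falls.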